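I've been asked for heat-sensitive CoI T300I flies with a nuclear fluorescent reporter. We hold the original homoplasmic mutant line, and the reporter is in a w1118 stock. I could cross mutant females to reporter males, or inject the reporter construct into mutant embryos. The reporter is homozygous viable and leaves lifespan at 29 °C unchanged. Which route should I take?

The obvious worry is that the reporter itself shortens life, but its carriers survive normally.

I am, however, expecting an old phenotype in a newly built line, which can fail if a harmless partner variant gets left behind. T300I needs CoIII leucine 109 to kill, and remaking it in proline-bearing mtDNA, such as that of standard w1118, gives healthy flies.

That requires a different mitochondrial donor, and I won't have one. The original mothers pass on the whole molecule, with both sites together, while the reporter males contribute no mtDNA.

So I'll make the ordinary cross and save myself the injections. I'll collect virgin mutant females, mate them to reporter males at the permissive temperature, and establish the line from their fluorescent daughters.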